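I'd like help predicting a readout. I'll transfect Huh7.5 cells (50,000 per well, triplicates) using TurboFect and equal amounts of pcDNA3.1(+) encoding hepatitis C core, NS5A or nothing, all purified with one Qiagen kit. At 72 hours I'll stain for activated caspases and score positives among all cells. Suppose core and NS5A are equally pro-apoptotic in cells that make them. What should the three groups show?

Because you score all cells, each group's value will depend on the background death rate, the fraction of cells expressing the protein, and the extra apoptosis in those cells. The empty vector supplies the background, including any toxicity from TurboFect and DNA, and you have assumed that the extra apoptosis is equal for the two proteins.

That leaves the question of whether one plasmid could reach far fewer cells than the other. There is little reason for it here, since they share a backbone, promoter, purification method, DNA mass and reagent, and go into the same cells. The core construct is roughly 6.0 kb and the NS5A construct roughly 6.8 kb, so equal masses give only about 12% fewer NS5A copies. Transfected cells generally take up many copies, so this should barely change the fraction that expresses, and any resulting gap would probably be lost in the scatter among triplicates.

Untransfected cells will dilute both signals to a similar degree. As a rough illustration, if background were 5%, a third of cells were transfected, and each protein raised positivity in those cells to 35%, both groups would read about 15%.

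You should see the lowest caspase-positive percentage with empty vector, and core and NS5A both raised above it by about the same amount.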